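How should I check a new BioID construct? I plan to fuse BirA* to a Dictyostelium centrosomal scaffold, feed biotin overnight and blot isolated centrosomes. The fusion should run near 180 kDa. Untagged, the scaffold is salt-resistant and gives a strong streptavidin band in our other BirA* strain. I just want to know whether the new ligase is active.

The obvious test, self-labeling, needs a willing substrate as well as an active enzyme, and tests with a second requirement can fail good constructs. Dictyostelium γ-tubulin is the cautionary case. As bait, it labels adjacent scaffolds strongly and itself hardly at all, probably because it accepts biotin too poorly for proximity to compensate.

For that to mislead you, though, your bait would have to be hard to biotinylate. Its strong band in your other strain shows that it takes the label well from this very ligase.

So use the ordinary check. Run your centrosomes beside the usual ligase-only control, probe with streptavidin, and take a prominent new band near 180 kDa as evidence of activity.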